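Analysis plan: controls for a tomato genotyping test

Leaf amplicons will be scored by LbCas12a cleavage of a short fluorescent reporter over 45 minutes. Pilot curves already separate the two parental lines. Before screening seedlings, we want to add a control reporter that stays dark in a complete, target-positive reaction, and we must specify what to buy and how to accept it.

The customary choice is a fully phosphorothioate or 2′-O-methyl reporter, but activated LbCas12a cuts both, so their fluorescence rises. We will buy one with locked nucleic acid (LNA) at every position. Partial LNA substitution only slows cleavage or steers it to particular sites.

Because support is limited and other laboratories' findings are mixed, we will test the control with and without target for 90 minutes. We will accept it if those traces agree within noise, a plain DNA reporter responds strongly, and a denaturing gel shows full-length control without shorter products.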